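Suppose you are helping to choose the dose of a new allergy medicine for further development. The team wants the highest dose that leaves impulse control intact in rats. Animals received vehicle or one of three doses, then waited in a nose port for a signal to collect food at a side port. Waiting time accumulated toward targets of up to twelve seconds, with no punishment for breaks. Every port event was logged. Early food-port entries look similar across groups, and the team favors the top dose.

Before you agree, ask how often those rats started to leave and came straight back. We call that a premature initiation. It is typically several times more common than an early food-port entry, and it can increase when entries show no detectable change. Overlook it, and you may advance a dose that impairs waiting.

So open the center-port log. Sort departures before the signal into quick returns and completed early entries. Stay blind to dose while you trim sensor flicker and long absences, checking video if you have it. Leave out correction trials, count every event, and divide by each rat's trials.

Now plot both rates against the scheduled wait. Separate short from long waits at a boundary chosen beforehand, because easy trials water down effects. Test dose, wait and their interaction, accounting for sex and repeated measures. Check outliers, trials finished and reaction times, since a sedated rat can look patient.

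Base your recommendation on both outcomes. Initiations won't always be more sensitive, and you'll need separate activity data to address hyperactivity.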